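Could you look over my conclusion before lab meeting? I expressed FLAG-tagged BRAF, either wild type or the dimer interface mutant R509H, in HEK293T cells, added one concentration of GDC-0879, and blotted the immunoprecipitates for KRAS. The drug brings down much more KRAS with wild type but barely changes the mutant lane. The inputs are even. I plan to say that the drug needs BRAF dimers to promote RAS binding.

Your KRAS band strengthens only after drug occupies BRAF, and R509H itself weakens binding of type I inhibitors like yours severalfold. The faint lane could therefore reflect unoccupied kinase.

First titrate GDC-0879 against a fluorescent ATP-site tracer on both purified kinase domains. Using each protein's own tracer Kd, calculate Ki = IC50 / (1 + [tracer]/Kd). If mutant binding is weaker, repeat the pulldown at higher doses and confirm comparable cellular occupancy. Claim dependence only if the mutant binds drug, forms no dimers and still fails to respond.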